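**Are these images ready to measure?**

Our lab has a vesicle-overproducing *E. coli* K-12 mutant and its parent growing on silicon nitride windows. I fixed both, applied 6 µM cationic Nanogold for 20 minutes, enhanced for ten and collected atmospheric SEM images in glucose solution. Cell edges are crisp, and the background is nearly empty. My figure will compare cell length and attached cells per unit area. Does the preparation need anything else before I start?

**Best answer:** You can go ahead with the images you have.

Enhanced Nanogold falls short when someone needs to count released vesicles. Those can stay indistinct beside well-labeled bacteria, probably because they pick up so little metal. That job calls for an additional membrane stain with osmium, thiocarbohydrazide, more osmium, uranyl acetate and lead.

Your figure, however, concerns the length and number of whole cells. Gold outlines those well, as your crisp edges show, and the mutant's vesicle production doesn't change that. An overnight procedure with toxic metals would supply nothing your measurements need.

Check the scale calibration, choose fields by the same rule for both strains, and hide the strain labels while scoring. Trace each fully visible cell from pole to pole along its midline. For attachment, divide the cell count by the field area, treating cells on the border consistently. Summarize by independent culture and compare the strains on those values. Just avoid citing the empty background as evidence about vesicle release.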